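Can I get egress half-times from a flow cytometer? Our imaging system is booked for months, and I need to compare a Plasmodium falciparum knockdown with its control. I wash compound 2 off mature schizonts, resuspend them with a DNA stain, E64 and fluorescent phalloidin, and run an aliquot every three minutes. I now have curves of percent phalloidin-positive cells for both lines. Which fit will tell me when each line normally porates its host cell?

Repeat the time course without E64 before fitting anything. Besides blocking host cell rupture, E64 delays the vacuole rupture and poration that come before it. Times from washout can be about twice as long and much more scattered. This happens in the cells, so a cytometer inherits it just as a microscope does.

Having E64 in both tubes does not cancel the problem. If your gene acts through a protease that E64 inhibits, a real timing difference could shrink or vanish. Dividing by two would not restore it.

Here is what I would do.

1. Hold both lines in 1 µM compound 2 for the same period, between four and six hours. Take a baseline count of arrested schizonts.
2. Wash into 37°C medium without E64, and start the clock at washout. Wash a matched aliquot back into compound 2 to estimate handling losses.
3. Take the first sample within about 4.5 minutes, then sample every minute or two until about 30 minutes. Keep the stock warm and read each aliquot immediately.
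4. Count intact, DNA-bright schizonts relative to counting beads. The ruptured fraction is 1 − N(t)/N(0), where N(0) is the baseline corrected for handling losses. Using your first timed sample as the baseline would discard the fastest cells.
5. Read off when each curve reaches half its plateau, and report the fraction that never ruptures. Adjust the sampling window from this pilot, then repeat on independent days.
6. Report rupture time as an upper bound on poration time. The two are normally seconds apart, which your sampling cannot resolve.
7. Keep E64 and phalloidin in a separate tube to ask whether poration happens at all.

Results differ among labs, and the evidence for masking is thin. Check both effects by comparing the control timing and the knockdown-minus-control difference with and without E64 across your repeats.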